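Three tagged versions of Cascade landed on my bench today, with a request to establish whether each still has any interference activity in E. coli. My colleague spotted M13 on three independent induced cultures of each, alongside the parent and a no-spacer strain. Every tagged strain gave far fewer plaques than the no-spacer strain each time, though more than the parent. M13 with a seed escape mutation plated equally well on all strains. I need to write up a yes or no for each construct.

Is there anything here that spot titration could have hidden? It causes trouble when a variant shows no protection and someone calls it dead. Repeated infection cycles can apparently overwhelm a weak defence, leaving a normal plaque count. For such a variant, I would transform pre-induced cells with target, escape-mutant and empty plasmids before deciding.

But all three constructs reduced plaquing in every culture. There is no negative result to explain, and a more sensitive assay would only detect activity that I can already see. The escape phage plates normally, so the reduction depends on target recognition and cannot be put down to poor lawns or lost phage receptors.

I'll use the existing plates. For each culture, I'll calculate efficiency of plating as the titre on the tagged strain divided by the titre on the no-spacer strain. Then I'll report the mean log value and its confidence interval beside the parent and escape controls. The answer is yes for all three, with weaker phage protection than the parent provides.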